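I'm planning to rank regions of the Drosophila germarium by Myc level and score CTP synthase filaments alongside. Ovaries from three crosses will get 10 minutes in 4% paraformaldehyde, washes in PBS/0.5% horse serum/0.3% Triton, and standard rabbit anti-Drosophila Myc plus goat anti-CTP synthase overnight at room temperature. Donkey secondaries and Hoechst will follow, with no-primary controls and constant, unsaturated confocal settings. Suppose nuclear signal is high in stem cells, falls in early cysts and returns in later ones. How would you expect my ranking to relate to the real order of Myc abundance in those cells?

The first thing I'd weigh is antibody cross-reactivity, which no-primary controls cannot reveal. To create your pattern, though, an unrelated antigen would have to be nuclear, outweigh Myc, and fall and recover at just those stages. Uniform background would compress the differences without reordering them. With an established antibody and a pattern matching Myc's known downregulation during early germline differentiation, that explanation is unlikely.

I'd also consider whether antibody arrives too slowly or runs out. A germarium is roughly 30 µm across, so even at a hindered diffusion coefficient of around 0.1 to 1 µm² per second, IgG reaches the centre within minutes to an hour, compared with your overnight incubation. As another rough estimate, 100 µL at 1 µg/mL contains 400 billion antibodies, against 10 billion targets for a million cells with 10,000 Myc molecules each. Light fixation and Triton favour access, and neither limitation would readily produce a dim band between two bright regions.

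Finally, Myc turns over within tens of minutes, so a long wait after dissection could weaken the signal. Formaldehyde should halt turnover within minutes, making a reversed ranking unlikely if you fix promptly.

I would expect your ranking to match the real order of nuclear Myc abundance: high in stem cells, low in early cysts and higher again in later cysts. Use background-subtracted mean nuclear intensity, read it as relative concentration rather than exact fold change or molecules per cell, and score the filaments against it as planned.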